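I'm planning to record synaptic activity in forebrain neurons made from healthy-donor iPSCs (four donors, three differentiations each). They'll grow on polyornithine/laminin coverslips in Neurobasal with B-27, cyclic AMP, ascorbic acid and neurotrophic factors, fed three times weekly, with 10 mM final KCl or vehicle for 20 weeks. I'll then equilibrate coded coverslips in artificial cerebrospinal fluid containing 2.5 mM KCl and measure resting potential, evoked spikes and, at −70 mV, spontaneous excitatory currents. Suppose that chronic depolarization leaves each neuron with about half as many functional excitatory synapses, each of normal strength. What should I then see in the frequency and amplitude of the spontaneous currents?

Let's follow one treated neuron. For 20 weeks it sits in 10 mM potassium, against roughly 5 mM in ordinary Neurobasal, so it is depolarized by at most about 17 mV. Could that be killing it? This is a mild exposure, and cultured neurons often tolerate considerably more. We would need substantial death or leaky survivors to spoil the recordings, which seems unlikely and should show in cell density and resting potential.

Now we move it into 2.5 mM potassium. It repolarizes as the bath exchanges, and any extra transmitter release driven by potassium subsides. Its synapse number changes over hours to days, so the deficit is still there when we patch. Its neighbors may have adapted by becoming less excitable, however, and without tetrodotoxin their spikes contribute to our count. That would matter if network bursts dominated, but in these quiet conditions much of the activity should be single-vesicle release. At −70 mV, each surviving synapse also has the same driving force as a control synapse.

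We should therefore see roughly half the control frequency, with intervals about twice as long and essentially unchanged amplitude. If bursts prove prominent, recording in tetrodotoxin will give us the cleaner twofold comparison.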